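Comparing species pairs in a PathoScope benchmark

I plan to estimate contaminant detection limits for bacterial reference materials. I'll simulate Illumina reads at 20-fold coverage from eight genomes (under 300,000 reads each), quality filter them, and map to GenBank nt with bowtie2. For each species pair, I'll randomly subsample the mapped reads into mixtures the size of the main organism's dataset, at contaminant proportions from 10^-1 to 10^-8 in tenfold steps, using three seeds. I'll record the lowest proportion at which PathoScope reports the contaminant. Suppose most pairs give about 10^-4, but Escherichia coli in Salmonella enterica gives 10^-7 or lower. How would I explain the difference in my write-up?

Let's turn the proportions into reads. With at most 300,000 reads per mixture, 10^-4 gives us about 30 contaminant reads, 10^-5 gives three, and 10^-7 gives 0.03. One read corresponds to roughly 3 × 10^-6 at best. At 10^-7 and below, our mixtures almost always contain no E. coli reads, so PathoScope is reporting something we never added.

Could our script be rounding up to one read? We can check the counts, but the true proportion would then still exceed 3 × 10^-6, and we would need to explain why only this pair benefits.

Now we look at the Salmonella reads. The two species share many conserved sequences, and nt contains a great many E. coli entries, including shared mobile elements and possibly mislabelled sequence. PathoScope reassigns ambiguous reads, but a few that match an E. coli entry best can keep it in the report. If other pairs are detected with about 30 reads, misassigning roughly 0.01% of the Salmonella reads would suffice. That is quite plausible, and it would persist at every dilution.

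So we should write this up as a false-positive background, most likely from misassigned Salmonella reads, with no valid detection limit yet for this pair. We confirm it by running pure Salmonella and tracing the simulated origins of reads called E. coli, expecting their count to plateau as the spike falls. Then we run unspiked controls for all eight genomes, drop proportions corresponding to less than one read, and define each limit as the lowest spike reliably exceeding its background.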